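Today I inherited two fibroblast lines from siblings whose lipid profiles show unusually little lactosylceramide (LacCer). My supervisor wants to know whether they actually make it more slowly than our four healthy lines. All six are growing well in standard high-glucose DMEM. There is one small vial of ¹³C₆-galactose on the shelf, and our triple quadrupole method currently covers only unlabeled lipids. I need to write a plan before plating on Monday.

My instinct is to stretch that vial by cutting glucose, but that would probably backfire. Fibroblasts reportedly label far worse in either low-glucose or glucose-free DMEM, possibly because they rely on glucose for energy, ceramide and sialic acid. I have no firm effect size, so I would only depart from 25 mM after a day-long check at 0, 5 and 25 mM with unchanged tracer.

I will seed 100,000 cells per well in 12-well plates. On Tuesday they get fresh growth medium with 25 mM glucose and 2.5 mM labeled galactose, without starvation. At 7, 24 and 32 hours, I will extract about 40 µg of protein per sample with internal standards.

The new singly charged precursors go 6.02 higher per labeled hexose: one for hexosylceramide, up to two for LacCer and GM3, and up to three for Gb3. Thanks to epimerization, M+12 should account for over two-thirds of labeled LacCer and GM3.

Since LacCer gets consumed, I will total labeled LacCer, GM3 and Gb3, then report incorporation relative to time-matched controls.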